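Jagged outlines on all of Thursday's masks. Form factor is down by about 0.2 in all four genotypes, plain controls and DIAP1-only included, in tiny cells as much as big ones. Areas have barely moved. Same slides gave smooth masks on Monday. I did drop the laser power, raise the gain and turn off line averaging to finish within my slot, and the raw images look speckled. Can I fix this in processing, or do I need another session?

You can probably rescue this in processing. Lower laser power and no averaging gave you noisier images, and the masks are following the speckle. That inflates perimeter while barely changing area, and because form factor depends on perimeter squared, it falls in every group.

On copies of the raw images, apply a Gaussian blur with a sigma of about 1 pixel, or a median filter with a radius of 1 to 2 pixels, then segment again. Fill holes and, if necessary, smooth the outlines lightly. Use the gentlest treatment that works, since heavy smoothing also erases real protrusions.

Monday's images give you the test. Tune the settings on a few control images, lock them, and run both days through the same pipeline. Compare the same slides, ideally the same cells, including your most irregular genotype. If form factors agree to well within the effect you care about, areas stay put and the overlays follow real protrusions, use the data. Don't simply add 0.2 back, because the error varies with brightness and shape. Keep session as a factor if you pool the days.

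You only need another session if the days still disagree, or if the smoothing needed also flattens Monday's genotype differences. In that case, reload Monday's settings from the image file and save time by cropping the scan area or trimming empty z-slices. Keep the slides cold and dark meanwhile.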